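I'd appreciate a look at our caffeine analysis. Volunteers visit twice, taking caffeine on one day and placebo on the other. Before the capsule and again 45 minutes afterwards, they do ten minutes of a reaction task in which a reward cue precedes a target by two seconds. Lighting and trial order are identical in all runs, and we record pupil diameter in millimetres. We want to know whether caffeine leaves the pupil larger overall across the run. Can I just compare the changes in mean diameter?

You can. Mean diameter becomes a poor guide when a task like yours is used to measure the brief push of preparation just before each target. The pupil has too little time to reflect that push in its size, and its rate of widening is more informative. Your question concerns a drug state that has had 45 minutes to develop and lasts the whole run, so a short pupil delay costs you nothing.

I would proceed as follows.

1. Remove blinks and tracking losses by the same rules in all four runs, and confirm that similar amounts of data remain.
2. Calculate mean diameter over each complete run.
3. Subtract the pre-capsule mean from the post-capsule mean for each visit. Use this as your only baseline correction, since subtracting a baseline on every trial would remove the lasting shift you want.
4. Compare the caffeine and placebo changes with a paired test, and give the difference in millimetres with a confidence interval.

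A more positive change on the caffeine day would indicate that it enlarges the pupil relative to placebo.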